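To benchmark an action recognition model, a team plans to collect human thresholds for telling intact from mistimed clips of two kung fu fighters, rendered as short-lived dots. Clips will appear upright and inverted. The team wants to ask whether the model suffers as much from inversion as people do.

**Would shifting whole limbs in time provide the human cost?**

No. Although it seems the more configural change, it gives people about equal thresholds in both orientations with these displays, so a model that ignores orientation could match their ratio.

**What should the team scramble?**

It should give each limb's joints different random time offsets. Human thresholds then roughly double with inversion.

**How is the benchmark calculated?**

Vary the offset spread to find 75 percent correct in each orientation, flipping both alternatives on inverted trials. Divide each person's inverted threshold by their upright threshold, and test the model against those ratios.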